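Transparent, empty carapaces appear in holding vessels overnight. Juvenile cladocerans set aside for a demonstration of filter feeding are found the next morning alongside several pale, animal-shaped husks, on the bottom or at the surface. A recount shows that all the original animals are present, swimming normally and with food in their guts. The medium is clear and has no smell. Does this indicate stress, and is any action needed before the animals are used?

No, this is normal moulting, and the animals are fine to use. Cladocerans grow by shedding their exoskeleton, which comes away almost whole, including the covering of the antennae and limbs, so it looks remarkably like a dead animal. Juveniles moult every day or two at room temperature, and several casts overnight are just what you would expect. Some sink, while others catch in the surface film. With every animal accounted for, swimming and feeding, there is nothing to correct.

You can pipette out the casts for tidiness, but save one or two for the demonstration. Under a microscope with the condenser diaphragm partly closed, they can show the fine filtering combs more clearly than a living animal does. They are also easy to distinguish from corpses, which turn opaque and retain the dark eye and gut.

To make feeding obvious, move the animals into food-free medium at the same temperature for a few hours beforehand, so that their guts become paler. Then offer green algae or a little yeast stained with Congo red, and the gut should colour within about fifteen to thirty minutes. Transfer them with a wide-bore pipette, releasing them underwater, since freshly moulted animals are soft and trapped air can strand them at the surface. A cavity slide with just enough water to restrict swimming gives a good view of the beating limbs at 40 times magnification. Swap animals every few minutes so that the lamp does not overheat them.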